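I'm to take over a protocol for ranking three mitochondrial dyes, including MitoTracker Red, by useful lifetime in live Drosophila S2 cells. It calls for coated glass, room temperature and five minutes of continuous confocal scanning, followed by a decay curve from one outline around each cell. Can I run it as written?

One outline can't distinguish label that stays from label that resettles close by, and resettled label makes its old home seem to persist. PET tracking suffers from this: radioactive metal released by dead cells keeps circulating and is counted as cells still in the blood.

My equivalent would be dye leaving light-damaged mitochondria for the endoplasmic reticulum, as MitoTracker Red does in mammalian cells. I don't know that fly cells behave alike, but if so I'd overrate the leakiest dye.

I'll therefore add a mitochondrial mask, recalculated every frame, and plot its background-subtracted retention next to the cell's. Off-target signal and 25% widening get separate scores. Early brightening or a slower whole-cell decline would call for a check against a reticulum marker. Unless the label stays put and both curves agree, I'll rank by time to 20% loss within the mask.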